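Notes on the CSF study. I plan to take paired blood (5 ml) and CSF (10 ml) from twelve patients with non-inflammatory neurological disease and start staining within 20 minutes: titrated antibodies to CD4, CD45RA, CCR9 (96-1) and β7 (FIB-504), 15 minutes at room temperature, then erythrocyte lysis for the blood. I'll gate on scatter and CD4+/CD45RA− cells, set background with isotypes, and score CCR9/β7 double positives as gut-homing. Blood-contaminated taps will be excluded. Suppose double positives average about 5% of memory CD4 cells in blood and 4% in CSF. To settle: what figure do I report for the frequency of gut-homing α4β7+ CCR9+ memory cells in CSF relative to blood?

I'll report a CSF-to-blood ratio of about 0.8: gut-homing cells make up about 4% of memory CD4 cells in CSF and 5% in blood. I'll give the twelve paired values and a confidence interval, and describe the frequencies as broadly similar unless the paired analysis supports a difference.

The point to weigh is that FIB-504 recognizes the β7 chain, so it stains αEβ7 as well as α4β7. Could I be counting the wrong integrin? To distort the ratio much, a large share of the double positives in one compartment would have to carry αEβ7 without α4β7. That phenotype belongs mainly to cells lodged in epithelia, particularly CD8 cells. In blood, CCR9+ β7+ memory CD4 cells are overwhelmingly α4β7+, and CD4 cells in non-inflamed CSF are largely central memory cells recruited from blood. With my CD4 gate and the requirement for CCR9, β7 is a reasonable stand-in, and I'll name the clone in the methods.

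The denominators also match. CSF is much richer in memory cells than blood, but gating on CD45RA− cells in both allows for that. Ten millilitres should yield roughly several thousand memory CD4 events, and so a hundred or more double positives, enough to measure a 4% population.

Gut-homing memory cells are therefore present in non-inflamed CSF at roughly four-fifths of their frequency in blood.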